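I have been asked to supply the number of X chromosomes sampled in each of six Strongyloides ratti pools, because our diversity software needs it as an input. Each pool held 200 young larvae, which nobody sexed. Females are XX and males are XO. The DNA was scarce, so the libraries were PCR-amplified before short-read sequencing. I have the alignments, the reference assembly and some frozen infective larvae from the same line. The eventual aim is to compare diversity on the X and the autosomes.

Most people would start by dividing X depth by autosomal depth to get R, then take 2(1 − R) as the male fraction. That only works if females give a ratio of 1. PCR can under-represent very AT-rich fragments, and this worm's X is about two points lower in GC than its autosomes. Pure XX material can come out near 0.68. I would call such a pool 64% male and enter 272 X copies when it really held 400.

So the female baseline has to come first, and my order of work is as follows.

1. I will confirm the GC difference in our assembly.
2. I will have replicate libraries made from the infective larvae, which are all XX, matching the pools' DNA input, polymerase, cycle number, platform and mapping filters. Their X:autosome ratio is b.
3. If that material fails, I will cut the uniquely mappable sequence into fragment-sized windows and average autosomal depth in narrow GC bins. Each X window gets its bin's mean as a prediction, and I drop those with little autosomal support. Then b is mean predicted X depth over mean autosomal depth, with R taken from the same windows.
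4. Assuming equal DNA per larva, I will calculate m = 2(1 − R/b). The software's input is then 200(2 − m).
5. I will check that the corrected ratio holds steady across GC bins and X scaffolds. An m far outside 0 to 1 means the calibration failed.
6. I will rerun the diversity analysis across the replicates' range of b, since a 5% error can move m by ten percentage points.

Labs differ on whether they see this shortfall, and GC modelling is not proven to remove it. Our own females will tell me whether it applies here.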